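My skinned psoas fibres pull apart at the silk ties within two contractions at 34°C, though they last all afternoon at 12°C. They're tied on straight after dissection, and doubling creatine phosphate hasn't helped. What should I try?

Try fixing the fibre ends with glutaraldehyde before you tie them. Silk crushes the sarcomeres under the knot, and while they hold at 12°C, the higher force at 34°C pulls them apart. Cross-linking gives you a tough, noncontracting end to tie. The location of the breaks and the lack of benefit from creatine phosphate both argue against energy supply.

Pin the fibre in cold rigor solution and use a fine pipette to apply a tiny amount of about 5% glutaraldehyde to the last 0.5 mm of each end. Add toluidine blue so you can see where it goes, and keep the flow away from the middle. Start with about 30 seconds, rinse well and return to relaxing solution. Tie within the fixed region, leaving a little fixed tissue on the inner side of each knot. Use fume extraction and a separate dish and tools, since traces of fixative will depress force.

Compare a few fixed and unfixed fibres from one bundle. Similar force per area at 12°C tells you the middle has been spared. Then go to 34°C and watch where any failures start:

- If the middle loses its striations or tears, the warm contraction is too long. Preactivate in low EGTA, activate at 1 to 5°C, jump to 34°C for a second or two and relax cold. With psoas, I'd do this routinely if your rig allows.
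- If it still breaks at the knot, tie more gently, check the hooks are aligned and fix a little longer.
- If it breaks at the edge of the fixed region, fixative may have crept inwards and weakened neighbouring sarcomeres. Use less and rinse sooner for a sharper boundary.

If silk keeps cutting through, use aluminium T-clips over the fixed ends, and drop to 30°C if you need many contractions per fibre. Take the unfixed segment as your fibre length, and expect slightly higher measured stiffness because the ends now give less.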